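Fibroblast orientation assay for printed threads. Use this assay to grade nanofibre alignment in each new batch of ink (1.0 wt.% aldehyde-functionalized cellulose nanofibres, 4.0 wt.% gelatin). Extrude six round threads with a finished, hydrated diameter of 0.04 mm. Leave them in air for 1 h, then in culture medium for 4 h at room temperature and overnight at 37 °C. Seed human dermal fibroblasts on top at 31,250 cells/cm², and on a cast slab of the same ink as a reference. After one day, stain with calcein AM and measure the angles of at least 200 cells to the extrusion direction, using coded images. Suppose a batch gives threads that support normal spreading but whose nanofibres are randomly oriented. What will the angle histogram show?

Expected result. The histogram will most likely peak around 0°, along the extrusion direction, even though the nanofibres are random. Only the cast slab should give a roughly flat distribution. As written, the assay could therefore pass a batch with no fibre alignment.

Reasons. The question is whether the thread is narrow enough for a cell to sense its curvature. A diameter of 0.04 mm gives a radius of 20 µm and a circumference of about 126 µm. A spread fibroblast is roughly 50 to 150 µm long, so one lying across the thread would have to wrap around much of it, bending its stress fibres sharply. Along the axis it can extend on a straight surface. Fibroblasts favour that direction on cylinders this narrow, and one day is ample time to adopt it. The effect would be weak on a thread a millimetre across, but here it is a strong cue in the very direction expected from aligned nanofibres.

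Imaging adds to the bias, because viewing a cylinder from above foreshortens its sides and makes cells there appear more nearly axial. The slab controls for ink chemistry but has no curvature. Coding the images and counting 200 cells cannot remove an effect shared by every thread.

Action. Do not grade batches by comparing these threads with the slab. Print flat strips at least a millimetre wide under comparable shear, and score cells away from the edges against a cast surface of the same shape. If the threads must be retained, compare them with equally thin threads confirmed to contain random fibres, bearing in mind that curvature may leave little room for further cell alignment. For routine grading, it is better to assess the nanofibres directly, for example by measuring birefringence under polarized light and correcting for thread thickness.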